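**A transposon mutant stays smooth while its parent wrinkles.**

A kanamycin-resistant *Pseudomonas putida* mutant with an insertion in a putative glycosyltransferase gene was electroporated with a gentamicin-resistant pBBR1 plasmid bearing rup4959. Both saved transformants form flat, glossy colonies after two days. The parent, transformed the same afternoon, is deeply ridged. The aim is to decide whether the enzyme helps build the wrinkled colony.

**Possible causes.** Either the mutant cannot wrinkle or its plasmid no longer supplies cyclase. Rearrangement of these constructs has been reported after electroporation but not conjugation. Only one laboratory has described it, and the rate is unknown. The ridged parent does not settle the matter, because each transformant took up its own DNA. Damaged plasmids may also remain resistant and PCR-positive.

**Remedy.**

1. Isolate the mutant's plasmid and check its digest or full sequence against the starting stock.
2. Passage the mutant without gentamicin, find sensitive colonies, and confirm by extraction that the plasmid is gone.
3. Deliver the original construct by triparental mating. Incubate the cured strain, an *E. coli* donor and a pRK600 helper together on a filter on plain LB agar overnight at 30°C.
4. Select on 100 µg/mL nitrofurantoin with 50–100 µg/mL gentamicin.
5. Restreak at least 50 exconjugants and inspect them by stereomicroscope after 48 hours at 30°C.

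**Interpretation.** If all wrinkle, the first plasmid was probably faulty. If they remain smooth, suspect the chromosome and test the gene by complementation. If they differ, record the proportions and keep each type.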